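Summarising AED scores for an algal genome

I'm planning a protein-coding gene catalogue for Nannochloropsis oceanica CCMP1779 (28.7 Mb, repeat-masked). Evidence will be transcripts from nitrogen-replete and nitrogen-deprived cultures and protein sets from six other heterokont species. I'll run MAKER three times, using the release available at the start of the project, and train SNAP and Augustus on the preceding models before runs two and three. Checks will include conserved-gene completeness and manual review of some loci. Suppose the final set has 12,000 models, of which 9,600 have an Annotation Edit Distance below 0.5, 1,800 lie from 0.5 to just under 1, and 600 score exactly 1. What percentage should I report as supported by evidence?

Annotation Edit Distance measures disagreement between a gene model and the transcript or protein evidence aligned to it. A score of 0 means complete agreement, a score of 1 means no supporting overlap, and anything below 1 has at least some support. The cutoff of 0.5 is a stricter convention for identifying well-supported models.

Here, 9,600 + 1,800 = 11,400 models score below 1, which is 95% of 12,000. The 9,600 scoring below 0.5 make up 80%, and the 600 scoring exactly 1 make up 5%. Those 600 are predictions without support in your evidence set, although some may be real genes that were not expressed under either nitrogen condition.

Would a newer MAKER release or a larger protein collection change this? Either could revise some models, and extra evidence might support a few more. However, you are reporting how this catalogue agrees with the evidence you supplied, and all three runs use the same release. Listing the versions and datasets in the methods fully defines that claim, so the figures need no adjustment.

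Report that 95% of gene models (11,400 of 12,000) are supported by transcript or protein evidence (AED < 1), with 80% (9,600) well supported (AED < 0.5).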